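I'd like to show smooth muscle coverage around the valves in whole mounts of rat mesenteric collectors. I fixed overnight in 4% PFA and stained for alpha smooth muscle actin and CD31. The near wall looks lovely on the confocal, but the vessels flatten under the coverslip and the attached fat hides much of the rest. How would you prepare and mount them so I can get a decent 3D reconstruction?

I'd remove the fat before fixation, fix the vessels under pressure and mount them with a spacer, since vessels fixed collapsed rarely reopen well.

1. Pin fresh mesentery in cold saline and trim the fat with fine scissors, keeping segments with one or two valves.
2. Cannulate and hold at 3 to 5 cmH2O in calcium-free buffer for 20 minutes to relax the muscle.
3. Fix at that pressure in 4% PFA for 30 to 60 minutes. Without a cannulation rig, pin at natural length and fix, accepting some collapse.
4. Block in 5% serum with 0.3% Triton for two hours. Incubate with primaries overnight at 4 °C, then secondaries likewise, washing for several hours after each. Flushing antibody through the lumen improves leaflet CD31.
5. Step through graded glycerol into a non-hardening mountant. Use a spacer slightly deeper than the vessel, usually 200 to 300 µm, and a number 1.5 coverslip.
6. Image with a glycerol or silicone objective with enough working distance, using 0.5 to 1 µm steps and increasing laser power with depth.

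For your existing samples, trim and remount first. If fat still hides the wall, embed in agarose, dehydrate in ethanol and clear in ethyl cinnamate, allowing for shrinkage.

Mounting between two coverslips lets you flip the sample if the far wall is dim. Check orthogonal views for a round lumen before collecting long stacks.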